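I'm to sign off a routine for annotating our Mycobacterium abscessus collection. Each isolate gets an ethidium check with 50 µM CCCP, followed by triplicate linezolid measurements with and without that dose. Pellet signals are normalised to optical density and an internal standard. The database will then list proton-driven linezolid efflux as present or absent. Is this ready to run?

Isolates will grow to different densities, but the normalisation already allows for that.

I'm less happy that a response from one substrate licenses the word “absent” for another. Showing that an inhibitor does something doesn't show that it uncovers everything in its target class, so true positives can be filed as negatives.

An isolate could pass our dye check, show no change in linezolid, and be listed permanently as lacking a pump it uses. Later users would naturally look to ATP-driven exporters. This split between ethidium and linezolid does occur in M. abscessus despite genetic support for a proton-driven family, though its cause and frequency are unknown.

It isn't ready. The entry must read “no detectable CCCP effect”. Where we need an efflux assignment, we'll deplete candidate transporters for 18–24 hours and compare the effect in live cells and cells fixed for an hour in 4% paraformaldehyde. I'll accept “efflux supported” when linezolid rises only in the live cells, and complementation reverses this with active but not inactive protein.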